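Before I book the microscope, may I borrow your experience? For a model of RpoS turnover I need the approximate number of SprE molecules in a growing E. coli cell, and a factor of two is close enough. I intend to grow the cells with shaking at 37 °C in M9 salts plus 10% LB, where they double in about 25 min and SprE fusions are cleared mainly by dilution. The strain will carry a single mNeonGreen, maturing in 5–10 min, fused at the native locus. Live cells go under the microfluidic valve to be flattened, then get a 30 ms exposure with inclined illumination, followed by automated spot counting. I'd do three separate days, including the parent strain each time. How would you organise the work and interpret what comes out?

I picture a SprE molecule just off the ribosome, its tag still dark. It will either mature or remain invisible while growth dilutes it. Could that hide most of the population? Treating 5–10 minutes as a maturation half-time, the fluorescent fraction is the doubling time divided by the sum of the two times, or roughly 70–85%. To lose half, maturation would have to take about 25 minutes. With good aeration and little degradation, the correction is only about 1.2–1.4-fold.

Next I follow the cell out of the flask. If it sits in a dense, unshaken tube, it loses oxygen, cools and starts adjusting its growth and stress responses. But changing the abundance of a stable protein twofold takes something like a generation, so a transfer of a minute or two is harmless. Flattening then lasts seconds, too briefly to change the count, and slows diffusion enough for a 30 ms exposure to capture spots.

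Finally, I wonder whether neighbouring molecules would merge. A flattened cell offers a few square micrometres, and spots need roughly 0.3 µm separation. Losing half would take dozens of molecules per cell. SprE is scarce, so I expect modest losses, and crowding would be obvious in the images.

I would book the microscope. Keep cultures in steady exponential growth at an OD600 of roughly 0.1–0.2, feed the chip promptly from a warm, aerated culture, focus without the excitation laser and count the first exposure. Check that some spots bleach in single steps and that the fusion strain keeps normal RpoS levels. Each day, subtract the parent's mean count obtained with identical settings, then multiply by about 1.3. Missed spots will leave that estimate slightly low, but it should be within your factor of two for cells growing in this medium.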